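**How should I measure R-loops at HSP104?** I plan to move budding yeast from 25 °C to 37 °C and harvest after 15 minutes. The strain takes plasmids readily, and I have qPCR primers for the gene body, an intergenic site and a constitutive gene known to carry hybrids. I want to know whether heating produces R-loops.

**Best answer:** You're after something newly formed that may not stay together once cells are opened. Purification tends to lose the least secure parts of a sample while tougher controls survive. Filtering concentrated baculovirus, a laboratory delivery vehicle, is an example: gene delivery stays nearly normal while protein delivery plunges, probably because loose cargo escapes.

If you used the usual S9.6 antibody pull-down of purified DNA (DRIP), your constitutive gene could be similarly reassuring while HSP104 looked falsely empty. DRIP can miss heat-induced hybrids, probably because they don't survive extraction, though how widely is unknown.

Capture them in cells by R-ChIP:

- Express FLAG-tagged RNase H1 from a tet-off promoter, withdrawing doxycycline 16 hours before harvest.
- Before pelleting, fix at culture temperature in 1% formaldehyde for 10 minutes. Quench with 0.27 M glycine.
- Bead-beat, sonicate and collect on anti-FLAG agarose.
- Reverse the crosslinks and run qPCR, requiring enrichment over unheated cells, your intergenic site and a heated empty-vector strain.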